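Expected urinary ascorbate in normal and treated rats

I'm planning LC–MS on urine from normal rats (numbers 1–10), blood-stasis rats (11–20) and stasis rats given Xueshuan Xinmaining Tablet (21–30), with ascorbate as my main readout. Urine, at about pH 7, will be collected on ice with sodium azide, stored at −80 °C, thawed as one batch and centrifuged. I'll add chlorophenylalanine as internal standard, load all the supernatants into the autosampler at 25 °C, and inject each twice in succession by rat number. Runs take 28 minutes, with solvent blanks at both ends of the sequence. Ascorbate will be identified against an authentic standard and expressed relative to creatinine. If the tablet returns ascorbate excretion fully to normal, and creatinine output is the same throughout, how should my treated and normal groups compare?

I'm asking what separates these groups besides treatment, and the injection order stands out. Each rat takes 56 minutes, so the sequence lasts 28 hours, and treated samples wait about 19 hours longer than normal ones at 25 °C.

At pH 7, ascorbate oxidizes readily, helped by trace metals, and the resulting dehydroascorbate hydrolyses irreversibly. Azide stops microbes but won't prevent this. Would the loss cancel? Chlorophenylalanine and creatinine are comparatively stable, so neither corrects it. Blanks won't show it, and back-to-back duplicates will agree fairly well.

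To keep the bias below 10%, I'd need a half-life above roughly five days, which is implausible for unstabilized neutral urine. As rough illustrations, a 24-hour half-life would put treated rats at 60% of normal, and a six-hour half-life at about 12%.

I therefore expect the treated group to read substantially below normal despite full recovery, with values falling by rat number. It could even read below the untreated group. I'd collect into metaphosphoric acid with EDTA, thaw small batches, keep the autosampler at 4 °C, randomize the order, and add carbon-13-labelled ascorbate early. With repeated pooled samples confirming stability, treated and normal rats should then match.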